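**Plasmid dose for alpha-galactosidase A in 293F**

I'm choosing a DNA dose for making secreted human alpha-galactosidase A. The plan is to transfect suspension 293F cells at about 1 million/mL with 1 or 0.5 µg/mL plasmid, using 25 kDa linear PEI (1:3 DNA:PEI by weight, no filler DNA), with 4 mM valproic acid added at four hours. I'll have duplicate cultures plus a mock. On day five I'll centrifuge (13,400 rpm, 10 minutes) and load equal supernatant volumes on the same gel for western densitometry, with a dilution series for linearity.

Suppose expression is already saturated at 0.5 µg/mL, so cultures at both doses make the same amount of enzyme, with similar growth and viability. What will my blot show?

Equal production will give equal bands provided the same fraction of enzyme reaches the gel. Valproic acid, harvest time and handling are shared, so the differences to follow are the DNA itself and the PEI, which is 3 versus 1.5 µg/mL.

PEI is a polycation, and alpha-galactosidase A is an acidic glycoprotein, so the extra polymer could conceivably bind enzyme and carry it into the pellet. To mislead you, it would have to remove a sizeable share, roughly a quarter or more given western precision. However, the PEI meets DNA, cell surfaces and medium components well before much enzyme appears, and much of it will be bound or internalised by day five. Physiological salt also weakens its binding to proteins. Substantial loss is therefore unlikely, and your spin cannot sediment the free enzyme.

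The other question is whether the doses leave different fractions inside the cells. This is a lysosomal enzyme, so some will be retained through mannose-6-phosphate sorting, with overexpression favouring secretion. That split depends mainly on the synthesis load and cell health, which you have assumed are alike. Extra PEI could perturb endosomal sorting, but a small additional dose on day zero is unlikely to shift five days of accumulation appreciably. Similar viability also argues against unequal release from dead cells. The supernatant will understate total production, but by about the same fraction at both doses.

Your blot should show bands of about equal intensity at roughly 50 kDa, possibly broadened by glycosylation, with a densitometry ratio near one within the linear range of your dilution series. The mock should show little or no signal, at most a faint endogenous band if you use an antibody against the enzyme itself. That result supports choosing 0.5 µg/mL, which halves your use of both plasmid and PEI.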